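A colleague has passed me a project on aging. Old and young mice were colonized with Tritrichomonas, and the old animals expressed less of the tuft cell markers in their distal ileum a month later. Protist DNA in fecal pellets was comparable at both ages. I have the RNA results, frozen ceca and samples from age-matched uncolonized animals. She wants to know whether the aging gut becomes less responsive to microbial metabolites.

Most people would start by assaying cecal succinate and, finding plenty at both ages, blame the old epithelium. I can't draw that conclusion, because bulk succinate is a poor gauge of protist load and can stay up while tuft markers go down. The pellets offer little reassurance either, as a shrinking cecal population can go unnoticed in them. Nor would I trust protist qPCR from the ileal lumen, which is patchy.

Those frozen ceca are what I need. I'll extract DNA from about 150 mg of contents apiece and measure Tritrichomonas rDNA copies against diluted amplicon. Next I'll adjust the markers for each age's uncolonized baseline and fit them against cecal copies, age and sex. If old mice have fewer copies and the expression expected for that number, I'll tell her the weaker response is associated with lighter colonization. If they fall short at the same copy number, responsiveness is worth testing.

I'm borrowing this reasoning from sparse co-infection evidence, so I'll also check that cecal copies predict the markers better than pellet copies in these animals.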